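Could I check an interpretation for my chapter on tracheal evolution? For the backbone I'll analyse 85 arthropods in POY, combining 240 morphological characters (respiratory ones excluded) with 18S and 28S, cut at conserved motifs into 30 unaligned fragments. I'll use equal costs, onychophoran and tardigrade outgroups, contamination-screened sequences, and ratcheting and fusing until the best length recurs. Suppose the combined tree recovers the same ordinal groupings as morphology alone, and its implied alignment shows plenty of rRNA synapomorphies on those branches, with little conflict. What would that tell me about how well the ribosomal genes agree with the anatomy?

That depends on which parts of the result could have come out differently had the genes disagreed. Excluding respiratory characters protects your later reconstruction of tracheae from circularity. Screening makes a misplaced contaminant unlikely, and repeatedly reaching the best length is reasonable evidence of an adequate search. None of those, though, separates the contributions of the two kinds of data.

Could 240 characters really steer the tree? They might contribute several hundred to a thousand steps, against many thousands from the rRNA, so at equal costs the genes appear to have the louder voice. But topology is decided by differences in length between rival trees. Much of the molecular total is spent similarly on all of them, and alternative arthropod groupings may differ by only a handful of steps. Ten consistent anatomical characters could settle such a contest. Recovering the morphological groups therefore argues against overwhelming molecular opposition, while leaving room for support, indifference or moderate conflict.

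The synapomorphies would seem to distinguish those possibilities, and here lies the difficulty. POY chooses nucleotide homologies to minimise cost on a particular tree, and the implied alignment records those choices. Your tree was selected partly by morphology. In length-variable regions, bases and gaps can be matched in many nearly equivalent ways, and the chosen arrangement will favour that tree's branches. Cutting at conserved motifs confines this freedom but leaves it intact within fragments. Just one accommodating position in each of thirty fragments would supply thirty apparent synapomorphies, and a rival tree could generate its own. Conserved, equal-length stretches are much less affected, but your count mixes both kinds.

I would read the result as a combined hypothesis that leaves the degree of independent agreement unmeasured. I am sure of that limitation, although the agreement may well prove real. Before claiming congruence, run the same unaligned fragments without morphology, and report which ordinal groups the genes recover alone and with what support.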